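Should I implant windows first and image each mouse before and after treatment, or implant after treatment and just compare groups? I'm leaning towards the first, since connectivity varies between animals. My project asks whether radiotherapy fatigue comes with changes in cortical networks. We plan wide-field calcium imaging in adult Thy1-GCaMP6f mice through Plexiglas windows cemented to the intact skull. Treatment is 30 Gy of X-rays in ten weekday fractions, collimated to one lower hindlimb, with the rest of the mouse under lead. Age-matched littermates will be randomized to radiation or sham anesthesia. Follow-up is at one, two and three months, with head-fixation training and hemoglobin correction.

Stable differences in connectivity between mice are exactly what a baseline helps remove, so implanting first has a real statistical advantage. The question is whether having the window in place could alter the treatment, or the treatment alter the window.

Could Plexiglas and cement perturb the dose, or discolor under X-rays? That would deserve attention with cranial irradiation. Here the beam is collimated to a lower hindlimb and the head is under lead, so the implant receives only slight scatter and leakage. There is no credible route to a meaningful change in its optics or in the dose to cortex.

Will the preparation last? Implanting first adds the two treatment weeks and a recovery and baseline period, making roughly four months in all. Some windows may cloud or loosen, but cemented intact-skull preparations are suited to months of imaging, adult skulls grow little, and there is no craniotomy for bone to regrow into. Gradual optical drift and aging will also affect the randomized shams, as will the ten anesthetic sessions.

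What would implanting afterward buy? The windows would be somewhat younger, but surgery and head-fixation training would fall between irradiation and the first follow-up. Irradiated mice might recover differently while their legs are inflamed, mixing a surgical response into the fatigue signal. You would accept that risk and lose the baseline too.

The other obvious concerns are already addressed. Hemoglobin correction limits the chance of reading vascular changes as neural ones, and training reduces the chance that first-session stress distorts the baseline. Any remaining habituation is shared by both groups, since they follow the same imaging schedule.

Go with your first option. Implant the windows, let the mice recover and complete training, record baselines, and then randomize to radiation or sham. Compare the groups at one, two and three months, using each animal's baseline to account for its starting connectivity.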